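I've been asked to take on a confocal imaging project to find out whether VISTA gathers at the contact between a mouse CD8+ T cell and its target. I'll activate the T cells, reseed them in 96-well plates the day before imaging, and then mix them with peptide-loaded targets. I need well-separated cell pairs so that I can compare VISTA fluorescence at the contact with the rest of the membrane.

I could wrongly conclude that VISTA is absent from contacts if I seed sparsely overnight, since these cells lose it from their surface within 24 hours below about 3 × 10⁶/mL. I'll hold them at that density, keep some old medium in case it helps, and confirm staining on live cells against an isotype by flow just beforehand. No safe time after dilution is established, so parallel wells get stained when imaging ends. I'll spread the cells out only at the last moment and keep the session short.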